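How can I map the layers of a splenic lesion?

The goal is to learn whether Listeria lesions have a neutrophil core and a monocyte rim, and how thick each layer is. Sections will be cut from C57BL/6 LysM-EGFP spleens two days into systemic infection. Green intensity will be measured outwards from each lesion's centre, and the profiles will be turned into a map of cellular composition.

A radial profile adds up light from all the EGFP-containing cells at each distance, so it reflects how tightly they are packed as well as how much reporter each holds. Although neutrophils hold more than monocytes in uninfected spleen, their levels are too close to tell apart two days into listeriosis. A bright centre fading towards the edge therefore cannot be read as one subset giving way to the other. Layer widths calculated that way would inherit the mistaken identities.

If only the green channel is available, present a map of myelomonocytic cells. It can show the extent of the infiltrate while leaving its composition open.

To resolve composition, stain sections for CD11b, Ly6C and Ly6G. Select clone 1A8, as anti-Gr-1 RB6-8C5 would mark both proposed layers. Segment individual CD11b-positive cells, scoring those with Ly6G as neutrophils and those with strong Ly6C but no Ly6G as inflammatory monocytes. Count each type in concentric rings and divide by ring area. For this project, draw any layer boundaries from those antibody-defined densities.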